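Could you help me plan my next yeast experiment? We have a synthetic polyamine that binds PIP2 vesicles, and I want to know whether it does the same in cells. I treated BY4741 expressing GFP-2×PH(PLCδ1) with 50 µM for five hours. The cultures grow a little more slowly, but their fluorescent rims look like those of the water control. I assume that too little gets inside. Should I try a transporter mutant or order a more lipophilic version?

Before working on uptake, give the cells less PIP2. Your probe binds tightly and probably protects the lipid from competitors, so an active compound can leave those rims intact.

1. Put galactose-inducible myristoylated PI3K p110α into your reporter strain, and make a kinase-dead partner. The active enzyme turns part of the PIP2 into PIP3. Do not substitute the CAAX version, which leaves too little signal to work with.

2. Grow both in raffinose, then add 2% galactose for five hours, with or without polyamine. Active enzyme alone must give intermediate labeling. Tune the induction until it does, because everything else depends on this.

3. Use a pilot in that strain to set your sample size. Count more than 100 cells in each of the four groups, on at least three independent occasions.

4. For each strain, subtract the percentage with labeled rims after treatment from the untreated percentage. You are looking for a bigger fall with active enzyme.

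5. Tally membrane spots separately. They can also appear with a phosphatidylserine probe, so they do not establish PIP2 specificity.

6. Switch to soluble p110α, which cells tolerate, for growth tests. Spot dilutions on glucose and galactose plates with a tolerated polyamine dose, and look for greater inhibition than in kinase-dead cells on galactose. Repeat with PLC1 overexpression against empty vector. Calcofluor white or Congo red should show no such interaction. Compare within one medium, since the sugar can alter toxicity.

7. For indirect support, see whether your compound blunts Ypk1 T662 phosphorylation after two hours of 2 µM myriocin.

If these agree, you can argue for reduced PIP2 availability, but you will need total PIP2 measurements to tell masking from loss. The approach has only neomycin behind it, and probe competition is an inference. Run 5 mg/mL neomycin alongside your imaging, using strains without kanMX, which confers resistance.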